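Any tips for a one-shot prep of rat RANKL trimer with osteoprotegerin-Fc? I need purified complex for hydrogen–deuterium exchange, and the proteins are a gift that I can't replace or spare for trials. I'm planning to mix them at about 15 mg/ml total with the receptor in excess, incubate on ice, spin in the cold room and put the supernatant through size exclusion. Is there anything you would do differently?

Save both fractions from that spin. Multivalent ligands mixed with Fc-fusion receptors at high concentration can precipitate in the cold yet dissolve again when warmed. I can't say whether yours will, but loading only the supernatant risks throwing away your entire complex.

If there is no pellet, carry on normally. If there is one, resuspend it in column buffer at room temperature and keep it away from ice. Before writing off the preparation, run whatever dissolves through the column at room temperature and look for complex ahead of the free receptor.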